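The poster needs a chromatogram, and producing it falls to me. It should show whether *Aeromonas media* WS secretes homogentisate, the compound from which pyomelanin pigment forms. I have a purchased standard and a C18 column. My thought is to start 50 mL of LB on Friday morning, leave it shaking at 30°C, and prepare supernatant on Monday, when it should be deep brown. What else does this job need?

It needs a different starting day. In WS grown this way, homogentisate crests at roughly 24 h and is below detection by 48 h, even though browning continues through day three. Monday's broth would give me an empty trace, and I could wrongly tell people the pigment isn't pyomelanin. The useful sample is the barely tinted one, and missing it by twelve hours on either side leaves only a weak peak. I'll inoculate on Tuesday at ten, collect supernatant on Wednesday at ten, and immediately acidify and freeze it for the column.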